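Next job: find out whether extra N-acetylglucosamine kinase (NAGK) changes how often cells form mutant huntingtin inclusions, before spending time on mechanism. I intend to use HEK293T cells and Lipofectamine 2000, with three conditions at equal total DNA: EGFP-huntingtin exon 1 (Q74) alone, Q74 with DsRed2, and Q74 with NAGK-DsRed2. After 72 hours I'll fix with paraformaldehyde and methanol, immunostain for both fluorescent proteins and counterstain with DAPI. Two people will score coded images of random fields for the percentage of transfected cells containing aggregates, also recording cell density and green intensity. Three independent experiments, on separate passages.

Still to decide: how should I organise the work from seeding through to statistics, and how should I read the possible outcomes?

Inclusion formation depends steeply on Q74 expression, so my first concern is that the second plasmid could lower aggregation simply by competing for expression. Your DsRed2 arm covers most of this, and green intensity should expose any remaining difference big enough to matter. Compare intensity distributions, using native EGFP where it survives fixation, because antibodies penetrate dense inclusions poorly. Remember that inclusions also drain the diffuse signal.

Selective cell loss could mimic protection too, since HEK293T cells detach easily and can be crowded by 72 hours. However, reducing inclusions from 40% to 20% would require losing about 60% of the inclusion-bearing cells, or a quarter of all transfected cells. Your density and transfected-cell counts should reveal losses approaching that scale.

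The design is sound, so I would go ahead. Seed on poly-lysine-coated coverslips, sparsely enough to avoid overgrowth, and transfect the next day. Keep the Q74 plasmid dose identical throughout, using empty vector to fill the Q74-only arm. Change the medium after four to six hours, wash gently, and process all conditions together with fixed imaging settings. Define an inclusion beforehand and score roughly 200 to 300 transfected cells per condition per experiment, using green/red double-positive cells in the two cotransfected arms. Average the scorers to give one percentage per condition per experiment. Analyse these by ANOVA with experiment as a block (n = 3), making NAGK-DsRed2 versus DsRed2 the primary comparison, and report its confidence interval.

Consistently fewer inclusions with NAGK, at similar expression and cell numbers, would justify work on mechanism, as would consistently more. If both red constructs shift the percentage equally, the effect comes from coexpression or the tag. A fall accompanied by dimmer or fewer green cells needs an expression or toxicity explanation excluded first. No difference argues against a large effect, although three experiments could miss a modest one.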